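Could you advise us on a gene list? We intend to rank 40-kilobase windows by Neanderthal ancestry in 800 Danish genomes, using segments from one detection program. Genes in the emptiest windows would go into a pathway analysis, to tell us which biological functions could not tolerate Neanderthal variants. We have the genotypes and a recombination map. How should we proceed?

Test the ranking first. In Europeans, Neanderthal maps from different programs agree well above several megabases but weakly at tens to hundreds of kilobases, so your gene list risks depending on the software. Run a second program on the same people, and vary the probability cutoffs. Split the maps by scale with a Haar wavelet transform, then correlate them with each other and with recombination at each scale. Rank genes only if the results hold near 40 kilobases. Otherwise, start by trying broader regions where they do hold, and postpone the pathway analysis.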